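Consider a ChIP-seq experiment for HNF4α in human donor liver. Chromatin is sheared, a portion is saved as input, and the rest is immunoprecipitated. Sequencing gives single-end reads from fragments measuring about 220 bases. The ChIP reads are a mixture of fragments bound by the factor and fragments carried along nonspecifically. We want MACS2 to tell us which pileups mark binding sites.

Ordinarily one trusts the input, but it can underestimate ChIP background. MACS2 tests pileups against a Poisson mean, λ = max(genome-wide rate, local rates). Local rates come from input when supplied, and otherwise from 10 kb of surrounding ChIP. Low input therefore lowers λ, letting noise pass.

To isolate this effect, call with and without input, fixing `--nomodel --extsize 220`. Real additions should exceed their flanks and be motif-richer than matched random regions. If most fail, use the no-control list minus input pileups. Otherwise, keep the input. How often inputs mislead remains uncertain.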